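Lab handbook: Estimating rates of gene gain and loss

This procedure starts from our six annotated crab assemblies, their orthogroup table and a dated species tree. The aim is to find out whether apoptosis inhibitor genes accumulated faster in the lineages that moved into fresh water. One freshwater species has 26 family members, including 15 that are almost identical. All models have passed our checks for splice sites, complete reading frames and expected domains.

Most people would fit rates straight from the table. However, a repeatedly integrated DNA virus can contribute one intact, intron-containing gene per insertion, mimicking host duplications.

1. Align the near-identical loci outward until similarity ends, because the repeated unit may span hundreds of kilobases.
2. Search its consensus for viral polymerase, capsid and envelope genes to establish its origin.
3. Divide total nonoverlapping matched length by consensus length. About fifteen units could explain the whole group.
4. Screen every species and exclude confirmed virus-borne copies before fitting, since unequal viral content creates false gains and losses.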